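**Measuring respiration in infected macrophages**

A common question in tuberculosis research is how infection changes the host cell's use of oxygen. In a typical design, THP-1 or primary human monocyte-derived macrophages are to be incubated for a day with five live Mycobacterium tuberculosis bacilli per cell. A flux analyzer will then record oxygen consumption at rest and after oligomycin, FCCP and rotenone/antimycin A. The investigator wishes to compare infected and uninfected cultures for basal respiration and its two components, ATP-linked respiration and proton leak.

Ordinarily, the rate remaining after the last injection is subtracted as non-mitochondrial. In these infected cells, however, previous exposure to FCCP lifts that rate above the resting one, and the subtraction yields impossible, negative values for basal respiration and proton leak.

What consumes the additional oxygen? A burst of NADPH oxidase activity is a reasonable guess, with other host oxidases and the bacilli themselves also in the running.

Positive values are recovered by measuring background in parallel wells that receive only oligomycin followed by rotenone/antimycin A. Their final rate enters the first two formulas below, while the third is unchanged.

Basal respiration = resting rate − background

Proton leak = rate after oligomycin − background

ATP-linked respiration = resting rate − rate after oligomycin

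A heavy bacterial load also elevates non-mitochondrial consumption independently of FCCP, so one background cannot serve the whole plate. Build these parallel wells into the first experiment for infected and uninfected cultures alike, and correct each culture with its own value.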